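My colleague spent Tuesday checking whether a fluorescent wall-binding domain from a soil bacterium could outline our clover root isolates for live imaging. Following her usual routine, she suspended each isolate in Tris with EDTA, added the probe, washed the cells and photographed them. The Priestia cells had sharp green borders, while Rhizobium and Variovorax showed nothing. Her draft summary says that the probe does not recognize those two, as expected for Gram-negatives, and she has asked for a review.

The two negatives are not yet established. EDTA releases outer-membrane lipopolysaccharide and disrupts S-layers, so her preparation could have removed a surface ligand. Expecting darkness makes that loss easy to overlook.

She should stain every isolate again in matched tubes, one with 10 mM EDTA and one without, and score intact cells. Anything labeled untreated is recognized, whatever happens in EDTA. Only an isolate dark in both tubes should be listed as showing no detectable binding. Evidence for this effect is narrow, and the repeat will show whether it extends to her domain.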